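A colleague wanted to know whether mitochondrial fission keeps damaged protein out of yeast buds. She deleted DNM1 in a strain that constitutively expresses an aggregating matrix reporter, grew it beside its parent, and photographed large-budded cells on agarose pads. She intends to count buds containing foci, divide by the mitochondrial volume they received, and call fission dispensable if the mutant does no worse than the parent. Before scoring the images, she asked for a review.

The main change needed is the test strain. In dnm1Δ, fusion continues unopposed and produces nets that collect aggregates. Mothers may then retain aggregates as well as wild type, or better, even if fission normally helps. Her volume correction cannot remove this effect, because aggregates are not spread in proportion to volume.

She should use dnm1Δ fzo1Δ, which lacks fission but keeps tubules, and expect slower clustering and more inheritance. Adding dnm1Δ mgm1Δ will probe the clustering that remains possible through the matrix. Its tubules are thought to be internally discontinuous, so it should cluster least and transmit most. Her present mutant becomes the morphology control.

The revised experiment runs as follows.

1. Remove DNM1 before either fusion gene to avoid fragmentation and loss of mitochondrial DNA. Image a mitochondrial marker about every ten seconds to confirm tubules that do not divide.
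2. Integrate an inducible reporter, preferably last, and induce for about 90 minutes. Constitutive expression leaves just one or two foci, which hides clustering.
3. Follow single cells for another 90 minutes or longer, noting focus number, mean distance from the centroid, and residence in nets or tubules.
4. Determine the fraction of buds with any focus from roughly 150–300 cells per strain, and repeat the comparison among cells with equal starting counts.
5. Calculate t = x²/(2D) from focus spacing x and the diffusion coefficient D relative to the mitochondrion. For illustration, 1.6 µm and 0.0001 µm²/s give about 3.6 hours, too slow to explain clustering within one cycle.

If the tubular mutants cluster slowly and pass on more foci, she can argue that remodeling contributes. She cannot single out fission, because fusion is also gone, and Mgm1 affects cristae too. To examine placement, she should map wild-type fission sites from the aggregate edge (0) to the nearest tip or branch point (1) and test for uniformity.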